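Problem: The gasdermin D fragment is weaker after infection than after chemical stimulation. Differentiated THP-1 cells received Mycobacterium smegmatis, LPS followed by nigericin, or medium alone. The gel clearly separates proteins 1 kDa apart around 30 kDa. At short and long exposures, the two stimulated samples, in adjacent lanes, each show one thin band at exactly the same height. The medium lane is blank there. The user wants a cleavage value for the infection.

Mycobacteria-infected THP-1 cells can contain two gasdermin D fragments near 30 kDa, of which only one migrates with the canonical fragment produced by LPS plus nigericin. Densitometry misleads when they merge or the wrong one is chosen. Here, a well-resolved lane contains a single band level with the canonical product, so neither has happened.

Measure it normally on an unsaturated exposure, subtract background, and divide by actin. Report that ratio, since the blank medium lane cannot support a fold change. The weaker band simply indicates less fragment in that lysate.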